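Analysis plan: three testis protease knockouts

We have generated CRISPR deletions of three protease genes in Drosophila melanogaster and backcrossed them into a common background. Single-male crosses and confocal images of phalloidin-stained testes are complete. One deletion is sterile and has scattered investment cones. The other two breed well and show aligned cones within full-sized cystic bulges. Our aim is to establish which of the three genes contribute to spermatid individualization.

Both fertile lines will remain unclassified until examined by transmission electron microscopy. Offspring require only some successful cysts, and aligned cones can pass along spermatids without separating them, so the existing data could conceal extensive failure.

We will cross-section testes from six males per genotype, including background controls, at two to four days of age. Eligible cysts will lie centrally and have differentiated mitochondrial derivatives, the major one electron-dense. Controls will show how often this rule admits unfinished cysts.

Each cyst will be counted once and receive two separate scores. Enclosure passes when all 64 spermatids have individual membranes. Clearance passes when no large fingers of cytoplasm remain.

We will report defective fractions per male and declare normality only if both match controls within ten percentage points. Estimates too imprecise for that margin will prompt further sampling. With no failures in n cysts, we will quote 3/n as an approximate 95% upper bound, made optimistic by clustering.

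If mitochondrial differentiation or axonemal polyglycylation is abnormal, we will describe any failure as possibly secondary.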